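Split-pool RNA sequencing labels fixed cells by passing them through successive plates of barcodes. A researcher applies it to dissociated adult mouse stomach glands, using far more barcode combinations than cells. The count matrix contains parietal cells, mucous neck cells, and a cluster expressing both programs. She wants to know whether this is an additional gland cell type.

Ordinarily, one dismisses doublets by calculating barcode collisions, but that assumes cells travel independently. Attached neighbors share every well, however many barcodes exist. In dissociated epithelia, attachment can drive estimated doublet rates toward 30%, even after sorting.

A pair contributes both cells' RNA, so its normalized profile should approximate S = (A + B) / 2, where A and B are the parents' mean normalized profiles. Calculate S per sample and correlate it with the cluster's mean. Reaching the working threshold of 0.99, while beating each parent alone, supports doublets. Require co-expression within individual cells in sections before naming a new type.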